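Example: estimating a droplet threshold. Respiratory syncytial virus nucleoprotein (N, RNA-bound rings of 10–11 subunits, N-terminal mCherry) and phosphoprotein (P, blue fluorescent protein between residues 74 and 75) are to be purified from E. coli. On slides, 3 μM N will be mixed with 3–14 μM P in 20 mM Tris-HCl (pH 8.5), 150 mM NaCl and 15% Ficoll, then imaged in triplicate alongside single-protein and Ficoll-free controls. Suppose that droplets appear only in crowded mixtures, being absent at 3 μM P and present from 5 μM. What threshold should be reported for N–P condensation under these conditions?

Report a threshold above 3 μM and no higher than 5 μM P, at 3 μM N in 20 mM Tris-HCl (pH 8.5), 150 mM NaCl and 15% Ficoll. The series brackets the transition, so 5 μM is the lowest tested concentration that gives droplets. Could Ficoll simply be driving one protein out of solution? If so, droplets would appear in that protein's single-protein control, and they do not, so condensation requires both partners. Their absence without Ficoll shows that crowding is also needed over this range. State that the value applies to the fluorescently tagged proteins, and add steps between 3 and 5 μM if a tighter estimate is wanted.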